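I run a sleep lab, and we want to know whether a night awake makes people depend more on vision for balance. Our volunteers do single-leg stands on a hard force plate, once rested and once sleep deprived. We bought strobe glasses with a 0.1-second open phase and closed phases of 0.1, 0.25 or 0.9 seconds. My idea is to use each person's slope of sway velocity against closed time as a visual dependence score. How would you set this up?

I would replace the slope with a separate score for each setting. Lengthening the closed phase takes away more vision but also slows the flashing, so a highly vision-dependent person could have a flat slope.

Work out closed / (open + closed) and 1 / (open + closed). Your settings give 50% occlusion at 5 Hz, 71% at 2.9 Hz and 90% at 1 Hz. In rested, healthy adults, expect velocity to increase by around half at the first and change little at the second. Do not assume that pattern extends to your slowest setting or to sleep loss. Pilot all three with eyes-open and eyes-closed trials.

Counterbalance both setting order and session order. Prespecify total velocity, and score each setting as 100 × (condition − baseline) / baseline, using that session's eyes-open trial. With settings as categories, test the sleep-by-setting interaction two-sided before averaging them.

Look at raw velocities too, since sleep loss may shift the baseline, and log foot touchdowns, since repeat attempts add practice and fatigue.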